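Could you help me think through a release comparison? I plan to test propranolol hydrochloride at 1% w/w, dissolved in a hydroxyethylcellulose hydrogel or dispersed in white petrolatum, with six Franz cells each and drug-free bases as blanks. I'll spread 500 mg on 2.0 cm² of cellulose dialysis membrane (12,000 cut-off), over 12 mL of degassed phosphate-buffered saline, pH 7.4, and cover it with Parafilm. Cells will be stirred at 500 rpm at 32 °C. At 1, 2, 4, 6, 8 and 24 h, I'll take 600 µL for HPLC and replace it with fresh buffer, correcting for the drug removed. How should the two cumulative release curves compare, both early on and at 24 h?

I start with 5 mg of drug per cell, or 2,500 µg/cm², in a layer roughly 2.5 mm thick. In the nonionic hydrogel, the salt is dissolved and free to diffuse. In petrolatum it is almost insoluble, so mainly the crystals at the wetted surface can escape.

Could the buffer limit release by converting the salt to poorly soluble free base? Complete release gives only about 0.4 mg/mL, and with a pKa near 9.5, roughly 99% stays ionised at pH 7.4. I don't expect precipitation, and sorption to glass, cellulose or Parafilm would need to remove milligrams to hide the difference, which is implausible.

I also wonder what the membrane does besides supporting the sample. Its pores readily pass propranolol, but it adds resistance and lets water enter the gel. Both effects may slow gel release and make the early curve less like a square-root-of-time profile. Neither approaches the barrier presented by petrolatum, which excludes water and remains semisolid at 32 °C.

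I therefore expect the hydrogel to lead clearly from the first sample. As rough estimates, it should release 15–40% in the first hour and more than half by 4–8 hours, then flatten as it empties, reaching 80–95% at 24 hours (about 2,000–2,400 µg/cm²). Petrolatum should give a small initial release from surface crystals followed by a nearly flat curve, probably totalling a few percent or less. The gap at 24 hours should be tenfold or more.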